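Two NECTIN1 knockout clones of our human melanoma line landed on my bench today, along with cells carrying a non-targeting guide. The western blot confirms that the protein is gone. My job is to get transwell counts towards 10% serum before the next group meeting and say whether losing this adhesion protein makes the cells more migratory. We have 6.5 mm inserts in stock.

Any restraint from junctions requires that my controls have some. Freshly trypsinised or scattered, they may migrate as much as the knockouts and hide a real effect. So I'll seed 40,000 washed cells per insert, enough to touch, and starve them right there for 12 hours, with no serum, insulin or IGF1 in either chamber. Only then will I lift the inserts, undisturbed, into wells containing serum. Before believing a knockout-to-control ratio near one, I want to see α-catenin at control cell borders on a spare insert fixed at transfer.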